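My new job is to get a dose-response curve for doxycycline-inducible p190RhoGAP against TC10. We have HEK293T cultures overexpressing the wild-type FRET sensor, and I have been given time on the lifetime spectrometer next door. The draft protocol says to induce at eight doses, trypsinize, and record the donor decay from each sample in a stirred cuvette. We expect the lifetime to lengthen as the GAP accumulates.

Measuring lifetimes will not protect me from the harvest. Trypsinization can switch this sensor almost completely off, so even uninduced cells could show the long lifetime and my curve would be flat. I need to grow the cells on coated glass and measure them still attached, using a lifetime microscope or ratio imaging. First I will check that uninduced cells sit near an active mutant sensor and well away from an inactive one, with all three prepared identically. If we later titrate a GEF, the low activity after trypsin will make the cuvette useful.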